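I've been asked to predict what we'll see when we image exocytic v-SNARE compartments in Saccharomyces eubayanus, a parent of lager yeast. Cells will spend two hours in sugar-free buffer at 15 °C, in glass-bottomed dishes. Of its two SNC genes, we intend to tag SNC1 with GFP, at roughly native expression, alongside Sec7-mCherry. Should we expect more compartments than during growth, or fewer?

Any forecast has two parts: what the compartments do, and whether these particular labels keep showing them. We're borrowing labels from well-fed cells, and picking one duplicate to cover both. Proteins that overlap in function can still be distributed differently under stress, so spots can disappear without any compartment doing so.

My nearest guide is S. cerevisiae in acetate. There, low-level GFP-Snc1 is diffuse in nearly every cell, while GFP-Snc2 marks a few bright, enlarged trans-Golgi puncta. Some peripheral Golgi proteins also come off, which puts Sec7 in question. I therefore suspect fewer, larger compartments, which our strain might misreport as none. With no known mechanism for the paralog difference, and a different species and medium, I can't promise that.

I won't let Snc1 answer for Snc2. I'll make GFP-Snc2 the leading candidate, with one N-terminal GFP at its own locus under the SED5 promoter, and build the SNC1 strain to match. Both will get Drs2-3xmCherry, which is held within the bilayer. I'll count cells with foci in each channel during growth, and early and late in buffer. If Snc2 stays on Drs2 foci while Snc1 disperses, we'll do the compartment counts with Snc2.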